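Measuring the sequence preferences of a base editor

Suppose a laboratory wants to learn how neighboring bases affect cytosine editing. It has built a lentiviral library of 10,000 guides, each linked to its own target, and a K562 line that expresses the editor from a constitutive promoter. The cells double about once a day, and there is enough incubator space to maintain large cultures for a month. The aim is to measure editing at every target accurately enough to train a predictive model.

The editor is always on in cells that keep dividing. This makes the culture a growth competition, and if editor activity carries a cost, cells with little of it will gain ground. Waiting the full month seems sensible because edits are permanent, yet measured editing can fall and replicates can diverge from about the third week. Large cultures limit random drift but do not stop selection. Toxicity is the suspected cause, although it is unproven. Nor should fear of saturation dictate a first-week harvest, since editing may still be low after two weeks.

Begin with at least two independent infections at roughly 800 cells per construct. Take the main harvests on days 10, 14 and 17, and bracket them with days 3, 6, 21 and 27. Retain guides with at least 100 reads in all samples under comparison.

The decisive step is choosing which days to use. Plot mean C-to-T editing at protospacer positions 4–8 against time, then calculate correlations between replicates at each position and between days. Choose a consecutive run in which editing is near its maximum and both kinds of agreement are good. Once editing or agreement slips, leave out the later days, which would depress estimates and add noise.

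For every guide and position, divide summed edited reads by summed total reads across that run, separately for each infection. Several harvests of one culture remain one replicate. Before merging infections, recheck their correlation and inspect mean squared differences, which expose absolute disagreement at highly edited positions.

Finally, allow for lentiviral recombination by sequencing guides and targets together in an early sample:

Efficiency = edited reads / (total reads × correctly paired fraction).

Where possible, verify the results by transiently transfecting the editor into cells carrying only the library and harvesting about three days later.

Days 10–17 rest on evidence from a single line, so keep other days that prove equally stable. The schedule does not cover transient delivery and is untested for inducible or adenine editors.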